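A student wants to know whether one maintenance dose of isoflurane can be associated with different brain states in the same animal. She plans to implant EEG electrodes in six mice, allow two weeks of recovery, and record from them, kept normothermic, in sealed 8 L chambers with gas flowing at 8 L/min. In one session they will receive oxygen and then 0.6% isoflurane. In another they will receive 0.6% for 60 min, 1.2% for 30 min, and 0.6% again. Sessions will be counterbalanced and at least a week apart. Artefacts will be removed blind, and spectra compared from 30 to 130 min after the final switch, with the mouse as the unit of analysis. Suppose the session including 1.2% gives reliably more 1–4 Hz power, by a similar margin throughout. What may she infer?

The two recordings share a delivered concentration, but one follows a step down from 1.2%, so the first question is whether the extra slow activity simply reflects isoflurane that has not yet cleared.

An 8 L chamber flushed at 8 L/min has a time constant of about one minute. It will be within about 1% of completing the change after five minutes, and analysis does not begin until thirty. A mouse breathes rapidly and its brain is well perfused, so brain concentration follows within minutes. Fat releases the drug more slowly, but most of that small return is exhaled. The shape of the result matters too. An effect of leftover drug, or of incomplete uptake in the other session, should shrink between 30 and 130 minutes, whereas this difference holds steady. Unequal brain concentrations are therefore a poor explanation.

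The comparison is otherwise well controlled. Each mouse serves as its own control, counterbalancing and the week's gap deal with session order, normothermia excludes EEG slowing from cooling, and blind artefact removal prevents selective cleaning. Using the mouse as the unit means that reliability reflects consistency across animals.

She may infer that the same maintenance dose of isoflurane can be associated with different brain states, as measured by EEG, in the same animal. At 0.6%, mice that have been through the longer sequence including 1.2% show more 1–4 Hz activity than they do when brought to that dose directly from wakefulness, and the difference persists for at least about two hours after the switch. Brain state thus depends on anaesthetic history as well as on the current concentration. That history includes both the deeper period and the additional time under anaesthetic, and either would support the conclusion she set out to test.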